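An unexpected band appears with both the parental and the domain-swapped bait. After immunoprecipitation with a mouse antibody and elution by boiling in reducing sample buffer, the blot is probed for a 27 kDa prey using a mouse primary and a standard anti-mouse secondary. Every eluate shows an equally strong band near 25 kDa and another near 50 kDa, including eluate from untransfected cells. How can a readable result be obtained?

Those bands are the IP antibody's light and heavy chains, which your secondary detects. The light chain is masking the prey.

1. Probe with a rabbit primary and a cross-adsorbed anti-rabbit secondary, or use an HRP-conjugated primary. Either works with your remaining eluates.
2. To keep the mouse primary, use a secondary that prefers native IgG, such as TrueBlot, and reduce and boil samples thoroughly. An Fc-specific secondary also clears the 25 kDa region, whereas a light-chain-specific one will not.
3. If background persists, crosslink the antibody to the beads and elute without reductant. For tagged bait, peptide elution or nanobody beads also work.

Run a fresh blot with input and an antibody-plus-beads control without lysate, which should now be blank near 27 kDa.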